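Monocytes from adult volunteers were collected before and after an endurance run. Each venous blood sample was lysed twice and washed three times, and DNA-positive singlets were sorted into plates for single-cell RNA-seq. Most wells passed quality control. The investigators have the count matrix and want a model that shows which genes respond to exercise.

A well receives everything in its droplet. Surviving red cells lack nuclei, so a monocyte with a passenger still registers one nucleus. Total counts then equal monocyte counts plus passenger counts, mostly globin, which shrinks every monocyte gene's share. In mouse blood, roughly two-fifths of passing wells can carry globin, some heavily. That estimate is thinly supported, so measure yours.

Average log(counts per million + 1) over HBA1, HBA2 and HBB per well. Cut the histogram into tiers at its valleys, or otherwise keep the score continuous. Retain identifiable monocytes with adequate non-globin depth, and add this covariate to the exercise model.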